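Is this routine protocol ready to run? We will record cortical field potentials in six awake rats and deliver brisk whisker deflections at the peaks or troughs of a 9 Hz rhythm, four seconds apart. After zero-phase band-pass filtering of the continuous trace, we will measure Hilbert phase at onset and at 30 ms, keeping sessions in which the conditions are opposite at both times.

I would revise the acceptance test. It asks for the state of a signal while a stimulus response is still unfolding, using a filter centred on the moment in question. Such a filter borrows from the future, so a response common to both groups can mask a difference that was really there.

Your whisker response falls inside that span. If it is large relative to the rhythm, separation may be underestimated, and you would discard good sessions, perhaps those with the strongest responses.

In human auditory EEG, properly opposed onset phases can collapse to roughly 40° apart within 60 ms, compared with about 170° by causal estimation. Later evoked activity probably leaks backward, so the collapse needn't reflect poor targeting. Whether your rats will show as much needs checking.

Accept sessions on onset accuracy alone. Estimate both phases with the endpoint-corrected Hilbert transform, using raw windows that end at each time and a causal band of 6.75–11.25 Hz. In the pilot, include random-phase deflections and sham triggers. Add the mean deflection response to the shams and analyse them both ways. If backward leakage matters, the zero-phase estimates should converge more than the causal ones, though these may also shift because the whisker response begins well before 30 ms.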